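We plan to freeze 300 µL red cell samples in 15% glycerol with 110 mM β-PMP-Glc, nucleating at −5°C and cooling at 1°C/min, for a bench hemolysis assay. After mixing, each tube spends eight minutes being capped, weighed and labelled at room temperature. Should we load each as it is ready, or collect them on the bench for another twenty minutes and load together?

Transfusion safety needn't concern you, as these cells are only for a bench assay.

Going straight from preparation to freezing does raise the question of contact, because a protectant can harm cells that have met it too briefly or too cold. For unknown reasons, this glucoside leaves integrity 10–20 points below glycerol alone when incubation is skipped or done on ice, and a half dose can also backfire.

Your tubes, however, already get the full dose for eight minutes at room temperature, within the 5–10 minutes at which it helps. They need nothing added, and waiting until nearly half an hour would take them past the peak. Load each as it is ready.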